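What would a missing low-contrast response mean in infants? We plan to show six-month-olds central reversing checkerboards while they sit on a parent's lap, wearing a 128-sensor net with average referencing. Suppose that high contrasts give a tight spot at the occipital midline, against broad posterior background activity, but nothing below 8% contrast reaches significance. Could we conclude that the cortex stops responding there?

Your cutoff marks where a concentrated signal stops standing out from a diffuse background. Any such limit depends on how much background the measurement admits. When nearby sensors fluctuate together, much of it is removable by comparing them with one another, while comparison with distant sensors leaves it in.

Here the net-wide average would retain the posterior activity and could mix in sucking and squirming. A real response at 4% might go undetected, and you would understate the cortex's sensitivity. You could only say that this analysis detected nothing below 8%.

In adults viewing gratings, a reference made from Oz, O1, O2, POz and Iz can give better z-scores and more dependable contrast thresholds than the whole-head average, because it takes away proportionally more noise than response. For infant checkerboards that is a reason to check, and it could fail if individual sensor contacts supply most of the noise.

Specify both analyses in advance. Repair bad sensors, subtract the mean of the five nearest those positions, and score the best single sensor, selected on the high-contrast half. If shared noise set your cutoff, weaker steps should become significant in both of two separate sets of trials.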